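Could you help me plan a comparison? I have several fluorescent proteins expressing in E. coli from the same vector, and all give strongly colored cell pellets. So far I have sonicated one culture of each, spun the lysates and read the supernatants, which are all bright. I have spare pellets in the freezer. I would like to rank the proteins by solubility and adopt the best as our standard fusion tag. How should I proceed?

A fluorescent protein can shine brightly while aggregated, and sonication can carry those aggregates into the supernatant, probably as fragments too small to pellet. Your readings therefore leave solubility undetermined. I would rank by mild detergent extraction.

Use replicate pellets with matching growth temperature, maturation time and freezing history, including mEGFP and empty-vector controls. Gently suspend each in 4 mL of B-PER per gram of wet cells and rock for 15 minutes at room temperature, without sonicating. Save some total lysate, then spin above 20,000 × g for 10 minutes. Resuspend the pellet in B-PER to the supernatant's volume.

Read background-subtracted fluorescence of supernatant (S) and pellet (P) in the linear range. Rank by S/(S + P), confirming that the sum roughly matches the total. If mEGFP extracts poorly, freeze and thaw every sample to improve lysis.

This advice comes from bench experience, and results differ between labs, so split a few cultures and lyse them both ways. Suspect aggregation wherever a candidate needs sonication but mEGFP extracts fully either way.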